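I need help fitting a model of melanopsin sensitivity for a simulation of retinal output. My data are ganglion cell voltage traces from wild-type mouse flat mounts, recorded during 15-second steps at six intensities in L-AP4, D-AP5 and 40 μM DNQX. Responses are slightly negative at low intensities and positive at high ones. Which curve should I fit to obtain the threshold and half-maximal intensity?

Traces like these can arise when melanopsin depolarization overlaps surviving OFF signaling. Your mixture may spare kainate receptors, producing sustained hyperpolarization and sometimes offset bursts. Fitting the combined response would bias your estimates.

Record again before and after adding 1 μM ACET, a GluK1 antagonist, alongside time-matched controls. Check whether the negative component disappears, because not every lab finds leakage and population spike data may miss it. Then, using only the ACET traces, subtract baseline from the lower voltage envelope over the last five seconds and fit a sigmoid against log intensity.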